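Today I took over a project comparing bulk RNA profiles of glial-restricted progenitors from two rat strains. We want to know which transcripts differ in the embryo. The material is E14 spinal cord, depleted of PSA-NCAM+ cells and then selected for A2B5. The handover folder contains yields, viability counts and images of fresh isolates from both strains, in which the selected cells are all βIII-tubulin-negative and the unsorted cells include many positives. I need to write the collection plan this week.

My main decision is whether I can lyse straight after selection. That goes wrong when postmitotic neurons are themselves A2B5+/PSA-NCAM−, as in embryonic dorsal telencephalon, where they outnumber the progenitors several times over. Tighter sorting cannot help there, and the remedy is roughly a week on fibronectin/laminin in defined bFGF medium, with two passages to shed the neurons.

My tissue is spinal cord, and the folder shows that fresh isolates from both strains lack βIII-tubulin+ cells. The positive unsorted cells tell me the antibody worked. Selective culture would therefore have nothing to remove, and it could change the embryonic expression patterns I am trying to compare. I will use the ordinary same-day procedure.

1. I will collect several independent litters per strain at the same embryonic stage, treating each litter as one replicate and balancing the strains across dissection days.
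2. I will dissect the same length of cord each time, remove the meninges and dissociate the tissue under identical conditions.
3. I will remove the PSA-NCAM+ cells, select the A2B5+ cells from what remains, and record their number and viability.
4. I will set aside a small aliquot for the same routine staining that is in the folder, so that each sample has its own quality record.
5. I will rinse and lyse the remainder immediately, keeping the interval from dissection to lysis consistent, and store the lysates at −80°C.
6. I will extract the RNA, check its integrity and prepare libraries in batches that contain both strains.
7. I will compare expression between strains with litter as the unit of replication, accounting for collection day.

The methods section will describe these samples as freshly isolated A2B5+/PSA-NCAM− spinal cord cells. I can go ahead and order the timed pregnancies.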